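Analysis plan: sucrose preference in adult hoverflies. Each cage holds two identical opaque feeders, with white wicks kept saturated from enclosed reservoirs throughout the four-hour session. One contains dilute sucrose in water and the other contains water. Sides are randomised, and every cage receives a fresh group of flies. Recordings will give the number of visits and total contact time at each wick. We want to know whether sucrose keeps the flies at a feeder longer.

The usual comparison is against water, which can flatter a bait when a lasting blob sits beside a vanishing droplet, because flies may linger at the blob regardless of food value. That design needs a plain agar blank. Here, both liquids arrive through identical, continuously wet wicks, so the feeders differ only in sucrose and water is the right control. We will calculate sucrose minus water contact time for each cage, run a paired test with cages as replicates, and report the mean difference with its confidence interval. Visits will be analysed separately.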